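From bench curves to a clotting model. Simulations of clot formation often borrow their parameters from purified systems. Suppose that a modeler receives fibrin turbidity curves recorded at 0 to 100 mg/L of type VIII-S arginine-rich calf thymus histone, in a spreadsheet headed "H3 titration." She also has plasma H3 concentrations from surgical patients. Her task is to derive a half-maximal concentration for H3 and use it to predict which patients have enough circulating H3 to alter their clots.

The prediction depends above all on what was in the titration. Dividing the curve's midpoint by the molecular mass of H3 assumes a pure protein. Yet "arginine-rich" describes only amino acid content, and core histones co-purify. Type VIII-S should be presumed to contain chiefly H4 and H2 variants. Even "H3-enriched" claims too much.

Two errors would otherwise enter the model. The H3 concentration would be inflated by the reciprocal of its mass fraction, and the activity of other histones would be assigned to H3. Rescaling the axis repairs only the first. A sound parameter is obtained in five steps.

First, repeat the titration with recombinant or individually purified H3, including histone-free clots under identical conditions. Fit the H3 parameter to these data alone, and confirm the response in plasma before applying it to patients.

Second, retain the original curve as a response to mixed core histones, expressed in mg/L and tied to its lot number. It can inform a model of their collective action.

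Third, characterize that lot by tryptic LC-MS/MS, summing variants within families and counting shared peptides only once. Scarce H3 is expected and does not imply poor digestion. That expectation comes from just one laboratory, however, and yields to direct measurement.

Fourth, compare the lot with purified standards by 15% SDS-PAGE or quantitative immunoblotting. This guards against undercounting the short peptides that trypsin releases from H3.

Fifth, calculate any component's micromolar concentration as its measured mass fraction times total mg/L, divided by its mass in kDa: 15.3 for H3, 11.3 for H4 and about 14 for H2A or H2B. For illustration, 60 mg/L at 8% H3 contains about 0.3 µM H3, whereas assuming purity gives 3.9 µM.

Resemblance to a published curve cannot replace these steps. The fraction's effect on turbidity varies, and fibers may become thicker or thinner for reasons still untested. A model that needs fiber diameters should take them from electron microscopy.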